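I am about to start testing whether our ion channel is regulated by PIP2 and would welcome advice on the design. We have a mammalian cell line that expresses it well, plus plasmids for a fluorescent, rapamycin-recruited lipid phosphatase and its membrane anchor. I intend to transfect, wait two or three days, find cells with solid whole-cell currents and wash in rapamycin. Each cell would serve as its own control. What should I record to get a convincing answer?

Build the experiment around a comparison between cells that have never seen rapamycin. A cell can serve as its own control only if the enzyme has left its starting current alone, and these phosphatases are active before recruitment. Pseudojanin with its anchor can take away nearly all of a current as sensitive as KCNQ1/KCNE1, and about half even without the anchor. A strongly dependent channel can therefore seem unresponsive.

**Set up the groups.** The essential pair is active enzyme plus anchor and dead enzyme plus anchor. Also prepare channel-only and enzyme-without-anchor groups. With Pseudojanin, include both single-activity variants plus anchor to distinguish PIP2 from PI4P.

**Change how you choose cells.** Go by fluorescence and accept small currents. Insisting on solid currents would exclude the cells where the enzyme did most.

**Measure the baseline.** Aim for 10–25 cells in each group, all recorded two minutes after break-in. Express end-of-pulse and peak tail currents per unit capacitance. For every voltage, basal inhibition is 1 − (mean test density / mean dead-control density). Check the dead and anchor-free groups against channel-only cells, then compare active enzyme with and without anchor to see what the anchor adds.

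**Decide what rapamycin can tell you.** With equal baselines, add it and judge each after/before ratio against dead controls followed for the same time. With a depressed baseline, report that deficit, since any further response concerns only the current that escaped. If little remains, consider a voltage-sensitive phosphatase, or reduce expression and repeat the baseline comparison.

**Confirm that channels are present.** Assay surface and total protein, using an export blocker as the positive control. Membrane localisation of a PIP2 reporter is no assurance of a normal starting current.

Some channels keep their full baseline, and laboratories disagree even about KCNQ channels, so establish what happens with yours.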